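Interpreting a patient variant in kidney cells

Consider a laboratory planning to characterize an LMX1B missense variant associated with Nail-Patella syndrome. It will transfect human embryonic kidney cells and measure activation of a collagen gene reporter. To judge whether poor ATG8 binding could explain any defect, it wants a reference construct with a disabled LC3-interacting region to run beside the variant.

The comparison depends on the reference actually lacking binding. The customary construct, with alanines at the aromatic residue (position 0) and at +3, falls short for LMX1B overexpressed in human cells. It weakens the LC3B and GABARAP-L2 interactions, but the other four interactions and transcription stay close to normal. Judged on LC3B alone, it would seem to show that binding is irrelevant. Removing residues −1 through +8 substantially weakens all six interactions and lowers reporter activity.

Prepare both mutants, and assay them beside wild type and the patient variant, using each of the six GFP-tagged paralogs as bait. GFP alone gives the background, and p62 serves as the positive control. Load 5% inputs, express recovery relative to input and bait, and replicate. Any construct, including the variant, counts as binding-deficient only when all of wild type's interactions are greatly reduced.

Because a deletion or a patient variant could impair transcription by other routes, also measure expression, nuclear localization and DNA binding. For this comparison, adopt the verified deletion as the reference.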